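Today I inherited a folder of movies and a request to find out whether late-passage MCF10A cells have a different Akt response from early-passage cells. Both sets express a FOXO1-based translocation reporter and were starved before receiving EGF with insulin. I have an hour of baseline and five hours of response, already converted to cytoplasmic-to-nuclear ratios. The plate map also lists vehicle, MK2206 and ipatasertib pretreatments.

I am tempted by the initial jump, but I cannot assign all of it to Akt. Specificity takes around an hour in this setup, so even the inhibited wells should rise before falling back.

I will let those wells set my window. For each drug and passage, I will plot f(t) = ΔR_drug(t) / ΔR_vehicle(t), where ΔR is the population median change in ratio from baseline. Once every curve stays near zero, probably by 90 minutes, I can take each cell's median from there onward, subtract its baseline, and compare passages.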